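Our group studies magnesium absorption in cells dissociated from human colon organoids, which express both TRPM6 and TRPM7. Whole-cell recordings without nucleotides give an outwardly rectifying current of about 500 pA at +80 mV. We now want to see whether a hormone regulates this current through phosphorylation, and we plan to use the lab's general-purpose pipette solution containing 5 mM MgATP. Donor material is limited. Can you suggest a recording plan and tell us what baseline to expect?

Choose your MgATP from a native inhibition curve before you use any more cells, because 5 mM could cut your baseline to about 150 pA. Expressing TRPM6 does not guarantee the MgATP insensitivity reported for overexpressed TRPM6/TRPM7. In mouse trophoblast stem cells, it only raises the IC50 from roughly 1.5 to 3.2 mM. Those values come from one cell type, so you will need to check them in human colon cells.

1. Estimate the plateau as I = I0 / (1 + ([MgATP]/IC50)^h). With I0 = 500 pA, IC50 = 3.2 mM and h = 1.8, expect about 450 pA at 1 mM, 350 pA at 2 mM and 150 pA at 5 mM. If TRPM6 is scarce, the last figure could be nearer 50 pA.

2. Start at 1–2 mM to supply kinases while preserving current. Verify signalling with a known phosphorylation-dependent response, since the curve says nothing about your pathway's ATP requirement.

3. Calculate free Mg2+ and match it across solutions. It inhibits separately, with an IC50 around 0.6–0.7 mM, and matching it does not remove inhibition by MgATP.

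4. Interleave nucleotide-free and candidate solutions within each organoid preparation. Let the current develop fully, around 400 seconds, and measure at +80 mV, because external divalent cations keep the inward current tiny.

5. Compare the ratio with the prediction, about 0.7 for 2 mM. If they disagree, record at several MgATP concentrations and fit your own IC50 and h.

6. Confirm that the current rectifies outward and is suppressed by high internal Mg2+. Sensitivity to MgATP is no evidence that your organoids lack TRPM6.

7. Work out cell numbers from the mean and variance in the chosen solution. Leak and noise make up more of a small signal, so your existing recordings could make the experiment look better powered than it is.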